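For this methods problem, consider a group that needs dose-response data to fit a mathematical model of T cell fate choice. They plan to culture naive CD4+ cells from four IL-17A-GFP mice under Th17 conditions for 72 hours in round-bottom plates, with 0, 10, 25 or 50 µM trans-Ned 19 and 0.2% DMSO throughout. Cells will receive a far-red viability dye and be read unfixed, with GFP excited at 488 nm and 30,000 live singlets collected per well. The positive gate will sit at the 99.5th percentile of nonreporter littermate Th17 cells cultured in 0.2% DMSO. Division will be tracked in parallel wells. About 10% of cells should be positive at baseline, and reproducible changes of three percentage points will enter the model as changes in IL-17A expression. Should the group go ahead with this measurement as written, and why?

Is counting precision a problem? At 10% positive, the sampling error is √(0.1 × 0.9/30,000) ≈ 0.0017, or 0.17 percentage points, so I am comfortable there. DMSO is matched, dead cells are excluded, division is tracked, and there is no fixation to damage GFP.

Does the gate mean the same thing at every dose? That is less certain, because it is set on cells that never saw the drug. Any green signal added by treatment would be counted as IL-17A.

Have I reason to suspect one? Trans-Ned 19 is itself fluorescent and labels acidic compartments in living cells. It is excited mainly in the ultraviolet, which argues against much direct signal at 488 nm. However, that doesn't establish that cells are unchanged in this channel after 72 hours at up to 50 µM. Accumulated compound might contribute weakly, and disturbed lysosomes or altered cell size could raise autofluorescence.

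Could that reach three points? With 90% of cells negative, an extra 3/90 ≈ 3.3% of them would have to cross the gate, taking the tail from 0.5% to 3.8%. For a roughly normal distribution, that needs a shift of only 2.58 − 1.77 ≈ 0.8 standard deviations. Such a shift could be dose dependent and reproducible in all four mice while the vehicle control looked perfect. It could mimic induction or conceal inhibition.

Should they proceed as written, then? I would make one addition first: culture the nonreporter littermate cells at every Ned 19 dose for the same 72 hours, and set each dose's gate on its matched cells. I expect any background shift to be modest and greatest at 50 µM, and it may prove absent. I am confident, though, that the present design cannot distinguish it from the small changes the model will be fitted to.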